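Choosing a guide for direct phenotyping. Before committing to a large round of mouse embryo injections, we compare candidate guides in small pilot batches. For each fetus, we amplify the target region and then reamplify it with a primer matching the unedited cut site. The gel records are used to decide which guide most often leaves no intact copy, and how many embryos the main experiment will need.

Bands arise whenever Taq extends the primer, which small indels can permit at 1.5 mM MgCl₂. Good guides can therefore rank poorly.

1. Test hotter annealing (16–30 cycles) on wild type and known one-base mutants for each guide, because labs' results vary.
2. Also titrate magnesium finely around 0.8–1.0 mM, where mutants can stay blank through 40–45 cycles while roughly 1% wild type shows.
3. Rank guides only under conditions that reliably separate those controls. Count fetuses with an outer product but no inner band, and sequence them, since in-frame alleles may function.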